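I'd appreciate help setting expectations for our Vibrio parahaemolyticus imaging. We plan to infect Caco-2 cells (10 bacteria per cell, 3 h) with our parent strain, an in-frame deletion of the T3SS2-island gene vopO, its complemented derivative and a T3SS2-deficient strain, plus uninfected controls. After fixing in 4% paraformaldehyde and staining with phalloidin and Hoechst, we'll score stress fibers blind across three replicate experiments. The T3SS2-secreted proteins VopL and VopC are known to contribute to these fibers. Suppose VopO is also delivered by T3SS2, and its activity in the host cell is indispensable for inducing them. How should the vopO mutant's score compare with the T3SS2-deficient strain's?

The prediction turns on the word indispensable. If stress fiber induction requires VopO activity inside the host cell, then removing VopO and removing the system that delivers it both eliminate the same necessary step. VopL and VopC might still enter cells infected with the vopO mutant and alter actin, but contributing to fibers does not make them sufficient. An intermediate score would be expected if the effectors acted independently and additively, which the premise excludes. Actin patches or other rearrangements caused by the remaining effectors should therefore not be counted as stress fibers.

One concern is that deleting vopO could impair T3SS2 itself, so that fibers disappear because other effectors are not delivered. The in-frame deletion makes effects on neighbouring genes unlikely, and complementation checks for them, although rescue would not exclude a role for VopO in secretion. Even a complete secretion defect, however, would give the same predicted score. It matters only if the images are later used to prove where VopO acts, in which case normal secretion and translocation of another effector should be shown.

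A second concern is that T3SS1 or haemolysin could round the cells within three hours and obscure the fibers. This depends on the parent background, and is largely removed in the cytotoxicity-attenuated strains usually used for T3SS2 work. It would have to be severe enough to erase the parent's response, which would be obvious from cell shape and the comparison with uninfected cells.

The vopO mutant should score about the same as the T3SS2-deficient strain, with both near the uninfected background, which need not be zero in Caco-2 cells. The parent should score clearly higher, and complementation should restore the score towards the parent's level.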